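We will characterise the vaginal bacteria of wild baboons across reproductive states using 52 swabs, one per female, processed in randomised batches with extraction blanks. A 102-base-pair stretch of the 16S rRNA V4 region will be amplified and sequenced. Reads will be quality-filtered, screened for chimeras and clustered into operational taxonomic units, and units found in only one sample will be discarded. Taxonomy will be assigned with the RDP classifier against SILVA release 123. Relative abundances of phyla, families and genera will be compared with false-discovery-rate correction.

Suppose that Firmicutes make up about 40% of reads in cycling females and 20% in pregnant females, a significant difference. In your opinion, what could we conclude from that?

The natural reading is that Firmicutes make up about half as much of the vaginal community in pregnant females as in cycling females.

Could the choice of SILVA produce this? Databases do disagree on names and genus assignments, particularly with short reads. Here, however, about a fifth of all reads would have to be misplaced at phylum level, predominantly in one group. A 102-base V4 fragment generally identifies phyla reliably, and both groups share the same reference, so that is implausible.

The reading holds. Pregnancy is associated with a Firmicutes share about 20 percentage points lower, which is a conclusion about relative abundance rather than absolute bacterial numbers.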